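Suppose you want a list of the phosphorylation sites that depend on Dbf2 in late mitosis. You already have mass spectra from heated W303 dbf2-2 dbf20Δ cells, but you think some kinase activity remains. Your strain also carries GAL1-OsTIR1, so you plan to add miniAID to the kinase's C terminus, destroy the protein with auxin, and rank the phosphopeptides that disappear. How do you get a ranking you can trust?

Your ranking depends on a strain that direct tagging cannot give you. One miniAID repeat or three will kill these cells before you add any auxin or galactose, because the weakened kinase is their only supply. So first introduce CDC14-TAB6-1, a dominant allele that loosens Cdc14's nucleolar anchoring downstream of Dbf2. Then add three repeats. Now the cells live, and galactose plus auxin still stops proliferation. Because freed Cdc14 changes phosphorylation itself, put that allele in every control, match treatments and cell-cycle stage, and confirm depletion by blotting before you rank anything.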